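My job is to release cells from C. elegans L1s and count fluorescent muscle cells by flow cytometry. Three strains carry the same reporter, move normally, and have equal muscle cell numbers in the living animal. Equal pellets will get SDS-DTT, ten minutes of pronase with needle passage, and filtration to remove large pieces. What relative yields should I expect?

This measurement counts only what escapes from a casing during a set treatment. Whatever stays enclosed is missed, so the toughest sample looks poorest. Briefly ground kidney stones can give negative cultures despite holding live microbes, probably because these remain within coarse fragments.

My equivalent of those fragments is the unbroken larva caught on the filter. I can't expect equal yields, and a slow strain could seem to have few or fragile muscle cells. Nor can I say which strain that would be, since the reason for such differences is unknown.

Outwardly normal strains can start breaking up after 7 minutes of pronase, after 15–30, or occasionally not even by 30. I'll therefore check 1–2 µL from every tube every few minutes, watching for fragments and single cells to increase. That is the stopping point for staining, so I'll pilot how much further a cell harvest needs to go. I'll stop each tube by its appearance, using L-15 with serum, and treat one still intact at 30 minutes as a failed preparation.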